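When fast specimens determine how long an experiment lasts, slow ones are liable to be classed as defective.

Horse blood offers an example. Its neutrophils, chemically stimulated, give an oxidative burst that peaks near 55 minutes, against 10 to 15 in several other mammals. The reason is unknown, but a recording timed for those species stops during the rise and understates the response.

Rat brain slices offer another. Their ability to weaken synapses emerges over hours after cutting, and more slowly in aged tissue, possibly through changes in resting calcium. An age deficit seen at four hours has largely gone by six. In each case, an early measurement confuses speed with capacity.

Worked case.

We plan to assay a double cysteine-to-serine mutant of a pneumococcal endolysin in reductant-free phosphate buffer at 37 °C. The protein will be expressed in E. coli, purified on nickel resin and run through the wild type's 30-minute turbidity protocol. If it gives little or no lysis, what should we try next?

The mutant stands where the horse cells and aged slices stood, on a schedule made for something quicker. A flat trace could prompt needless repurification, or a false report that activity is abolished.

First repeat the assay for longer. Lysis can be sigmoidal, and such a mutant may lag for over an hour before killing about as well as wild type. Record both proteins at equal concentrations for at least three hours, with enzyme-free controls. Correct for control decay and fit each finished curve to OD(t) = A2 + (A1 − A2)/[1 + exp((t − t0)/τ)], where A1 and A2 are the plateaus, t0 the midpoint and τ the width. Report the lag, t0 − 2τ, separately from the maximal rate, (A1 − A2)/(4τ).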